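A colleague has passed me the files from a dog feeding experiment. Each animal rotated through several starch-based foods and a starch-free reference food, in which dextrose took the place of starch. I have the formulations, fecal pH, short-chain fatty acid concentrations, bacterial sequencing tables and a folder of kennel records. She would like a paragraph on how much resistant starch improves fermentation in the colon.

I'll open the kennel folder first. At around 45% of a food, dextrose can give dogs diarrhea, probably by pulling water into the gut. High pH, low fatty acids and shifted bacteria could then reflect illness, and any starch would look beneficial beside that reference.

So I need stool score, fecal dry matter, intake and weight change for each diet. I want scores of 3.5–4, where 1 is liquid and 5 is hard. Fecal weights won't settle this, because liquid stool escapes collection. I'll divide wet fatty acid concentrations by the dry matter fraction, remembering that this removes only dilution.

If the reference caused diarrhea, my paragraph will name that as the likely source of the gap. I'll then compare every pair of tolerated foods in a separate analysis. I should be ready for little change in total fatty acids or microbiota, even over a fourfold range of resistant starch at low levels. That wouldn't prove it useless. Findings vary among labs, so I must check both tolerance and dose response in these dogs.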